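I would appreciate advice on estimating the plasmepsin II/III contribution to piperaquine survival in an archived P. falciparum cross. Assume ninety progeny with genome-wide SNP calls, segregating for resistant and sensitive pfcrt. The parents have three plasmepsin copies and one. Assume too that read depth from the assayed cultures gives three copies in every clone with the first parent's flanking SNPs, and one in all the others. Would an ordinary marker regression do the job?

Yes, use the marker regression.

Markers mislead at this locus when offspring share a flanking haplotype but differ in copy number. That is normally something to expect, as progeny with the amplified haplotype often have fewer copies than their parent. In your case, however, the counts come from the assayed cultures, are constant within each haplotype, and differ between haplotypes. Knowing a clone's marker tells you its dosage exactly.

Code the marker as 0 or 1, and copies equal 1 + 2 × marker. Either predictor will give the same fit and test statistic. The fraction of the parental effect retained by the marker is the difference in mean copies between progeny classes divided by the difference between parents. Here that is (3 − 1)/(3 − 1) = 1, so you lose no power.

I would proceed as follows:

1. Scan survival against your SNPs, setting the genome-wide threshold by permuting phenotypes among clones.
2. Count the clones in the four combinations of pfcrt allele and plasmepsin marker. A small group will make its comparison imprecise.
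3. Within each pfcrt allele, estimate the difference in mean survival between marker classes, with a confidence interval. Keep the backgrounds apart because extra copies reduce sensitivity with resistant pfcrt, and a pooled estimate could dilute that effect.
4. Divide each difference and its interval limits by two if you want the average effect per added copy.
5. Read those intervals even if the array has no genome-wide peak. A small scan can miss a stable locus whose effect is modest or depends on another gene.

Report the two marker contrasts as your estimates of the amplification's effect, one for each pfcrt background.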